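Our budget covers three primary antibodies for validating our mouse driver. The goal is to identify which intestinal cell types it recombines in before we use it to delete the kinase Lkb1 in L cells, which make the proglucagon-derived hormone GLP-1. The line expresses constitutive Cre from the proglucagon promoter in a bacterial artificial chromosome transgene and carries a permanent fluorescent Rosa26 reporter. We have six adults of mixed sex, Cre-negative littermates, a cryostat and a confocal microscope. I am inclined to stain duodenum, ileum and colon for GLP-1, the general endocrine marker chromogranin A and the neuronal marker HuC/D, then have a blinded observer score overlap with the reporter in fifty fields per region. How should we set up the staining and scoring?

A fluorescent cell in your sections tells you that Cre was once active in that cell or an ancestor. It need not make proglucagon now, yet it would probably lose Lkb1 in your cross, so every labeled population matters.

Autofluorescence could mimic labeling, particularly in macrophages, but your Cre-negative littermates will reveal that. L cells are sparse, especially in duodenum, but fifty fields across each of six mice gives three hundred per region, which should be adequate. Reporter-positive endocrine cells lacking GLP-1 would also be unsurprising, because related endocrine lineages share hormone expression as they mature.

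The larger assumption is that any unexpected cells will be endocrine or neuronal. Your three antibodies all look where proglucagon is expected, whereas a brief burst of transgene activity in an embryonic precursor could permanently mark fibroblasts or smooth muscle. Those descendants would be negative for the whole panel, and thin cells beneath the epithelium could be overlooked while the GLP-1 overlap looked excellent. This matters for your particular gene, because Lkb1 loss in gut mesenchyme can drive polyps. Even a small stromal population could produce a phenotype that you would attribute to L cells. I cannot say that your line labels one, but I am sure the proposed panel could not identify it.

I would buy antibodies to GLP-1, the epithelial marker EpCAM and alpha smooth muscle actin, and use them together with a nuclear stain on full-thickness sections from all three regions. These distinguish L cells, other epithelium, and muscle or myofibroblasts, while neurons can be provisionally recognized by their shape and position in ganglia. Have your blinded observer sample systematically from lumen to serosa and classify every reporter-positive cell by marker and layer, retaining a category for cells negative for all three. Report those proportions per mouse, together with the fraction of GLP-1 cells labeled, and treat reproducible labeling outside the epithelium as evidence that deletion will extend beyond L cells.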